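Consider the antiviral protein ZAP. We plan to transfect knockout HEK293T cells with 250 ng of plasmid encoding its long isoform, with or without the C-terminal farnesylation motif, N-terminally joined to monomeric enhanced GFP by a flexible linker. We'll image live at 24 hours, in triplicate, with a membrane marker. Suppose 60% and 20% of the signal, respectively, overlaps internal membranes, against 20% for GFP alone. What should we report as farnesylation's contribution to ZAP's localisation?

I first want to know whether the tag could interfere with the thing being measured. Farnesylation requires a free C-terminal CaaX motif, and putting GFP at the N-terminus leaves that available. The GFP is monomeric, so it should not add membrane avidity by dimerising, and the knockout background removes endogenous ZAP that could carry the mutant to membranes.

ZAP's RNA-binding zinc fingers are near the N-terminus, so I do wonder whether GFP could weaken RNA or partner binding. The flexible linker makes serious obstruction less likely, and both constructs carry the same tag. To overturn the comparison, GFP would have to create a motif-dependent membrane association, or abolish a strong second targeting route that normally makes the lipid redundant. Neither seems likely for a tag at the opposite end from a lipid anchor. Some loss of antiviral potency would not undo the localisation result, although I would want a restriction assay before claiming antiviral function.

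Transient overexpression could also saturate processing or membrane sites. That would tend to leave more intact ZAP in the cytosol and shrink the difference. It might shift the exact 60%, but it would hardly produce a gap this large between matched constructs. The 20% for GFP alone shows how much overlap a soluble protein gives at this resolution, and the mutant sits at that level.

I would report that the farnesylation motif raises overlap with internal membranes from 20% to 60%, an increase of 40 percentage points, and is required for all the enrichment detectable above the soluble GFP baseline. That supports farnesylation as the main determinant of the long isoform's membrane targeting in these cells. I would describe the numbers as image overlap for the tagged protein at 24 hours, since they are not literal fractions of molecules bound.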